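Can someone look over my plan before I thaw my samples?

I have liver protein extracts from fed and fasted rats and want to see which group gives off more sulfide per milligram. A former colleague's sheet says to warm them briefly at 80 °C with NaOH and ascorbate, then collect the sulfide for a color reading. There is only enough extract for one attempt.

Best answer: Protein gives up sulfide in hot alkali without help from a reductant. Ascorbate actually cuts the yield steeply in NaOH at 80 °C, at least from albumin, so cross it off your sheet.

Use final concentrations of 0.2 M trisodium phosphate, which repeats better than NaOH, 0.12 M SDS and about 40 mM zinc acetate. Have zinc present from the start or most of your signal disappears. Replace the brief warming with 45 minutes at 95 °C, capped and shaking. Rehearse with albumin before committing your liver extracts.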